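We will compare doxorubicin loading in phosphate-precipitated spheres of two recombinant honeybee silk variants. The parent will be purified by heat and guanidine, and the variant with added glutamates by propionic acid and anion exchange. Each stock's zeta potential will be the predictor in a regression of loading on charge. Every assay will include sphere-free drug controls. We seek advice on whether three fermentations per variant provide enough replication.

Reviewers will ask about drug sticking to the tubes, but the sphere-free controls account for that. Before counting replicates, I would look at how the design relates a property of dissolved chains to the performance of solids, across samples with different processing histories. Such histories can leave a protein in different conformations, which probably pack to expose different residues. Repetition reproduces that bias faithfully.

In this proposal, route is tied to variant, and the predictor is taken before the spheres exist. You could credit the glutamates with a gain caused by purification, or even fit a slope of the wrong sign. In another recombinant silk, acid-extracted protein that bypasses guanidine is less negative in solution, yet its spheres can be twice as negative and load about 1.7 times as much. Support for this is limited, and whether honeybee silk behaves similarly needs checking.

I recommend splitting a pilot fermentation of each variant between both routes. Form all the spheres together, measure their zeta potential in 10 mM NaCl, and use that as the predictor. Assay loading overnight with 1 mg of spheres in 1 ml of 25 µg/ml drug, with net-neutral rhodamine B in parallel. A final guanidine thiocyanate treatment cannot replace this pilot, since it evens out size and appearance in the other silk but has not been shown to equalize charge or loading. Then adopt one route for both variants, and set the replicate number from the scatter in sphere loading.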